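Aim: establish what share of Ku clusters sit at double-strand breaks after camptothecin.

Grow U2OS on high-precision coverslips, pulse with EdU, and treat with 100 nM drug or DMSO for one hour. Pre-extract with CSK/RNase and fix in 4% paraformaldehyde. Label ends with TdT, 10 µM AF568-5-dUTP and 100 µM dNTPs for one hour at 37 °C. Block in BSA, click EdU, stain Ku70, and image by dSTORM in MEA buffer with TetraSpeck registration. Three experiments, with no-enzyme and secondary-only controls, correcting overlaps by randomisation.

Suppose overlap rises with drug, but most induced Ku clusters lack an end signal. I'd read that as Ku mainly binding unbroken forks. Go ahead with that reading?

This reading depends on a missing signal, so I need to estimate how often a real break would be seen. Labelled dUTP makes up about 9% of the nucleotide pool, or about 2.4% if the 100 µM refers to each dNTP. TdT has no template forcing it to choose dUTP, and it may well favour natural nucleotides over one carrying a bulky dye.

As a rough illustration, a twenty-nucleotide tail would carry 0.5 to 2 dyes without any discrimination. With fivefold discrimination, that falls to 0.1 to 0.4, leaving about 70 to 90% of tails dark. Longer tails would help, but I cannot assume them in crosslinked chromatin. AF568 also blinks less favourably in MEA than the best dSTORM dyes, so some labelled tails will be missed. A collapsed fork may offer only one double-stranded end, whereas its Ku is amplified by antibodies.

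Access could lower detection further. Ku sits on the very end that TdT must reach, and fixation may lock it there. Trapped topoisomerase I also blocks some 3′ ends, although replication run-off can leave a free hydroxyl. Conversely, TdT can label nicks and the tips of reversed forks, so its signal does not cleanly separate broken from unbroken forks.

I am less worried about RNA-bound Ku, which CSK/RNase should largely remove, or about registration and chance overlap, which the beads and randomisation address. However, the negative controls measure only false signals. The rise with drug shows that some ends are detected without revealing what fraction.

I would not adopt the unbroken-fork reading, because missed ends could quite plausibly explain the unlabelled majority. I would first titrate down the unlabelled dNTPs to see whether overlap climbs. I would then measure detection at Ku clusters on known breaks, such as those induced by AsiSI, using identical processing. Only a camptothecin overlap well below that benchmark would make unbroken forks worth pursuing.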